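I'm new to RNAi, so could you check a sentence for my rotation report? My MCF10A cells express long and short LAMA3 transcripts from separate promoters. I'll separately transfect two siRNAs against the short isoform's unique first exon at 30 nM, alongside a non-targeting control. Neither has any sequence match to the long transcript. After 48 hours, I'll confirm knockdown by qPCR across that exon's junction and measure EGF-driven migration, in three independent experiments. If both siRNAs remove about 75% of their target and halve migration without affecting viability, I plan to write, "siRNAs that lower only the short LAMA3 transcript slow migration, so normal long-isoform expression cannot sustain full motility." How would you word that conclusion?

Your sentence makes claims about both transcripts, but your qPCR measures only one. The words "only" and "normal long-isoform expression" rest on the absence of a sequence match, so it matters whether the long transcript could fall anyway.

There is a physical route. The short isoform's promoter is internal to LAMA3, which puts its unique first exon inside an intron of the long isoform. Your target sequences are therefore absent from the mature long mRNA but present in its unspliced precursor. Although siRNAs act mainly in the cytoplasm and usually spare introns, they can sometimes act on nascent RNA or local chromatin. Separately, losing much of the cells' laminin-332 could change adhesion signalling and feed back on either promoter. Neither effect is certain, but both siRNAs could share them, so their agreement would not reveal the problem. Every planned result could look right while both isoforms had dropped.

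The other concerns are smaller. Two independent sequences giving the same phenotype make an unrelated off-target effect unlikely, and the non-targeting control covers general transfection stress at 30 nM. Unchanged viability argues against dying cells explaining the slowdown. Leftover laminin protein at 48 hours would tend to hide an effect, so it would not undermine a halving of migration. The gap that matters can be closed with one more primer pair.

Write, "Two independent siRNAs targeting the short LAMA3 transcript reduced it by about 75% and halved EGF-driven migration without affecting viability." Run a long-isoform-specific qPCR on the same cDNA before claiming "only" or "normal long-isoform expression", since both require showing it is unchanged. A fall in the long transcript is an unproven risk, but I am sure sequence comparison alone cannot exclude it.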